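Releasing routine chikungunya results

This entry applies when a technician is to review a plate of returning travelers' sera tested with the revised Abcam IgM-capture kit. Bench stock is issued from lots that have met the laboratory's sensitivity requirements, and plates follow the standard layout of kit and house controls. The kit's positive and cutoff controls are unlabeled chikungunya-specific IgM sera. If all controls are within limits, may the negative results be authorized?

1. Confirm the kit version on the box. The original version had controls that gave signal with no antigen or detection antibody present, which let lots with weak detection antibody pass while positive patients read negative. That problem requires controls that skip part of the reaction.

2. Note the control material. Here it is specific IgM serum carrying no label, so it yields color only through the same sequence of capture, antigen binding and detection as a traveler's specimen. Outright failure of antigen or detection antibody would put these controls out of range.

3. Record the lot number. Passing controls do not measure how many positives a lot detects, but bench stock has already met the sensitivity requirements, and the number links this plate to that record.

4. Compare each control with its limits as usual. An out-of-range value calls for a repeat. Values within range give no reason for reagent-omission experiments or a second assay.

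5. When all controls pass, authorize the specimens in the negative range as IgM not detected.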